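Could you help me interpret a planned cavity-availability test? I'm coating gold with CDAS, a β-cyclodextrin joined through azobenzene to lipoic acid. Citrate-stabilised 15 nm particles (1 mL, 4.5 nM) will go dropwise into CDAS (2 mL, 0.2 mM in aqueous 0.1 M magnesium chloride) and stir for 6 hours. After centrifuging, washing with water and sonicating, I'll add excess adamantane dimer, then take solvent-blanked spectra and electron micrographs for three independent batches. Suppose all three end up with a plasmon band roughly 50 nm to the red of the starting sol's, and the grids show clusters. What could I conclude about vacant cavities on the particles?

You could conclude nothing about vacant cavities, because the particles have probably aggregated before the adamantane dimer arrives. Magnesium ions coagulate citrate-stabilised gold at roughly millimolar concentrations, and yours never fall below about 67 mM. Clumping can compete with CDAS attachment, and sonication rarely reverses it. That alone could give the red shift and clusters in every batch, and comparison with the starting sol cannot tell you which step caused them.

Coat without magnesium chloride, and confirm dispersion by spectrum and light scattering after washing. Then compare aliquots given dimer, solvent alone, or dimer plus excess free β-cyclodextrin. Aggregation that requires the dimer and is blocked by the competitor would indicate accessible cavities.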